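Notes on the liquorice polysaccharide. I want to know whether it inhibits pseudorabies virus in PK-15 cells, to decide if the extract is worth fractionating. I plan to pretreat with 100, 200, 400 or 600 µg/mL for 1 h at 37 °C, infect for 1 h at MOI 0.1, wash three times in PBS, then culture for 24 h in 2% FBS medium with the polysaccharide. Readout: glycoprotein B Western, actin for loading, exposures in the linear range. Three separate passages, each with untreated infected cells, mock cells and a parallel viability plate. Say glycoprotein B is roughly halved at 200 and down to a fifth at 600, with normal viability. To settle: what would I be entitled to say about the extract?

If I fractionated this extract and found I had been misled, what would my controls have missed?

My first thought is the low virus dose. At MOI 0.1, roughly a tenth of the cells are infected initially, and 24 hours allows several rounds of replication. A modest effect per round could compound into a fivefold difference, and that difference might shrink at high MOI. But this would still be real inhibition. A multicycle assay is a sensible screen precisely because it detects effects on entry, production and spread. The MOI limits how broadly I can quote the potency without undermining the finding.

Next, could glycoprotein B fall because the cells are unwell? Toxicity sufficient to remove four-fifths of the signal would very probably show on the viability plate, and actin with linear exposures makes a loading or detection artefact unlikely. Loss of infected cells from the monolayer should be greatest in the untreated wells, which would tend to understate protection. At 0.6 mg/mL, the polysaccharide is also too dilute to have much osmotic effect.

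Finally, the Western measures a viral protein, so I have not counted infectious progeny. Still, for a graded fivefold fall to mean nothing for infection, the extract would have to remove this essential glycoprotein selectively while leaving replication intact. Less infection is much the simpler explanation.

I would be entitled to say that the extract inhibits pseudorabies infection in PK-15 cells in a dose-dependent way, as measured by glycoprotein B at MOI 0.1 and 24 hours, with about 50% reduction at 200 µg/mL and 80% at 600 µg/mL, and no detectable cytotoxicity. That justifies fractionating it. I could not yet name the affected step, or say whether the polysaccharide or a minor constituent is responsible, and I would add a supernatant titre when following up the active fractions.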